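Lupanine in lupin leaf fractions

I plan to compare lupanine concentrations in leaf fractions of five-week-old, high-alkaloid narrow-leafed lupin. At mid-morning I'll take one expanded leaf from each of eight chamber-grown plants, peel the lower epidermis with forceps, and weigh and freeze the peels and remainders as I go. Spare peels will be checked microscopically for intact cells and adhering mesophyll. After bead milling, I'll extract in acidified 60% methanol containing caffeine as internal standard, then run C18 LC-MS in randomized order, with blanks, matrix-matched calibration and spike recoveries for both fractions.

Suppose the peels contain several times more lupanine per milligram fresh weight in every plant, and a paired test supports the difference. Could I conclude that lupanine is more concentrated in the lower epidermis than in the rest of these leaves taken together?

The final number is lupanine divided by fresh weight, so I need to consider what peeling does to both. Tearing the epidermis ruptures some cells, and lupanine, a soluble alkaloid held largely in vacuoles, will move with their sap. Epidermal sap left on the remainder would shrink an epidermal excess. Mesophyll sap or cells carried onto the peel would pull its concentration toward that of the mesophyll. Neither transfer readily creates a severalfold enrichment, and the spare peels will reveal extensive damage or contamination.

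Water loss concerns me more, because a thin peel dries faster than the remaining leaf while its lupanine stays put. However, producing even a threefold difference from equal starting concentrations would require the peels to lose roughly two thirds of their weight. That could happen to strips left waiting on the bench, but these are weighed and frozen as they are collected. Some inflation of the ratio is plausible, while drying as the whole explanation is unlikely.

Next I consider whether lupanine could stay behind in the remainder or go undetected in its extract. Spikes cannot prove release from intact cells, but bead milling in acidified aqueous methanol should dissolve the protonated alkaloid well from both tissues. The greener extract might suppress ionization more, and caffeine need not track that suppression if it elutes elsewhere. Matrix-matched calibration and recoveries for each fraction address that risk.

Finally, the remainder still contains the upper epidermis and veins, either of which could be rich in lupanine. That would undermine a claim about pure mesophyll or the richest tissue, but the stated comparison is with everything else pooled. It also makes no claim about where lupanine is synthesized.

I would go ahead as planned and conclude that lupanine is more concentrated, per unit fresh weight, in the lower epidermis than in the rest of these leaves taken together. I am fairly confident, because the risk of handling alone producing so large a difference looks low.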